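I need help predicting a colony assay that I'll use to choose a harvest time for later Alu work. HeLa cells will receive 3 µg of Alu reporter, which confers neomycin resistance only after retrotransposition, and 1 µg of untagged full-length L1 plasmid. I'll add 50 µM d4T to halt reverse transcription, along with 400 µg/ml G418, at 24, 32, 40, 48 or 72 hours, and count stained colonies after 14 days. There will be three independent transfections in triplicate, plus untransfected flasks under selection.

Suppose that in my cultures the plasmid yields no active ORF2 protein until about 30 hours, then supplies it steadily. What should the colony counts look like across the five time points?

Each colony records an Alu insertion completed before d4T took effect, so the counts are cumulative. Expression of resistance can follow later, because G418 takes days to kill.

One possible distortion is that HeLa's own L1 elements could supply ORF2 and mobilise the reporter before 30 hours. Untransfected flasks would not reveal this, since they lack the reporter. To obscure the onset, however, endogenous activity would have to approach that of an overexpressed L1. In HeLa, Alu reporters without a driver ordinarily give few or no colonies, so this should add only a low floor. Reporter plus empty vector would measure it directly.

A second consideration is that d4T must be phosphorylated before it acts, so each cutoff falls somewhat after the addition. A lag of roughly a few hours could raise the 32-hour count, but would need to exceed about six hours to affect the 24-hour flasks, and would not change the order.

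The counts should therefore be at or near zero at 24 hours, low at 32 hours, clearly higher at 40, higher again at 48 and highest at 72, with no colonies in untransfected flasks. The windows of ORF2 availability are about 0, 2, 10, 18 and 42 hours, which give a rough guide to relative yield, although the time needed to complete insertions and the gradual loss of reporter plasmid will bend that line. Of the times tested, 72 hours should give the most insertions, with 48 hours a workable earlier harvest.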